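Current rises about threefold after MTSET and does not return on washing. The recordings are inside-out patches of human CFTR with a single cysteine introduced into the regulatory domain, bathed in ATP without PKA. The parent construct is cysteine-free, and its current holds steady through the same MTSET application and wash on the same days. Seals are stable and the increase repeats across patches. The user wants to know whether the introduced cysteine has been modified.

Read this as modification of the introduced cysteine. A rise of this size is ambiguous in C832A, which keeps other native cysteines. There, cytoplasmic MTSET alone can give two to three times the current with or without PKA, and 50 µM MTSES can inhibit strongly and permanently. Labs do not all agree on those effects, so check them if you ever adopt that construct.

Here the parent has no cysteines and is already known to ignore the same treatment. There is no background stimulation to discount, and the response need not approach the ten- to twentyfold increases possible at responsive sites in C832A.

Proceed normally. Subtract leak, divide the current after washout by the current in ATP alone, and report the ratio and its uncertainty beside the parent's. Add 75 nM PKA at the end to express the modified current as a fraction of the activated level. If you also want to claim that the native residue restrains opening, test an alanine substitution, since an attached group can disturb nearby residues.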